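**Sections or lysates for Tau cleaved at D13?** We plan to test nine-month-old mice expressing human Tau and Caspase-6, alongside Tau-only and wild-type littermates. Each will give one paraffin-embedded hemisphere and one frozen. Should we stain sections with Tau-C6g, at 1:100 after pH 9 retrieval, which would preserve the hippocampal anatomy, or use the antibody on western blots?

**Best answer:** Ask what identifies the molecule in each method. In a section, you have only the antibody's word for it. Anything else that it binds gives the same colour, and an unintended target inside cells can look entirely convincing. A gel at least adds size as a second test.

Here you would be reading every labelled neuron as containing cut Tau, so stray binding would have you report cleavage where there may be none. With Tau-C6g under your conditions, that binding does occur. It stains wild-type brain, although mouse Tau lacks its epitope. The target is unknown and could account for all the signal, so the sections can't establish cleavage.

Choose the denaturing blot. Make a standard by digesting about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours, and find an antibody dilution that detects digested but not intact Tau. Run both beside about 20 µg of RIPA lysate per mouse. Count a Tau-sized band only if it is absent from wild-type brain and undigested Tau, and credit it to Caspase-6 only if it exceeds that in Tau-only mice. The antibody can miss cleaved Tau from brain even when the standard works, so report empty lanes as inconclusive.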